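A molecule whose binding site is covered looks scarce, however plentiful it is.

In a lipid overlay, a protein is offered lipids spotted on a membrane. Coating that membrane with blocking protein beforehand can erase real binding, possibly because the bulky blocker overhangs the small lipid heads. Adding blocker and test protein together improves detection.

In Pseudomonas biofilms, messenger RNA lies on fibres of extracellular DNA, which shield it from fluorescent probes. The fibres appear to carry none until some DNA is digested away. In both assays, a neighbouring substance decides whether the target is seen.

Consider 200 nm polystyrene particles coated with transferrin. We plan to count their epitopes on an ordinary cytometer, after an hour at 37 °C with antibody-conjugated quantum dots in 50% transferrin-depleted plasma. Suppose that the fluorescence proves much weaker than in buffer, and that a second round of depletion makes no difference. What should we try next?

The probe must find a surface that other material has reached first, and early arrivals can obstruct a site without removing it. Plasma proteins stand where the blocker and the DNA stood, so we might wrongly decide that the transferrin had gone, and reformulate a sound coating. Unlike the DNA, though, this cover may come off with washing, although some plasma proteins can adsorb firmly and remain.

In 50% plasma, expect 5–20% of the buffer fluorescence despite depletion and retained epitopes. The likely screen is the soft corona, a layer of loosely associated proteins.

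First secure the measurement. Start near 10¹¹ particles/mL, deliberately illuminating many per event, since single particles are lost in noise. Fix the concentration and settings, titrate the probe in each medium and compare plateaus.

Then rearrange the steps. Expose particles to plasma, wash and label in buffer, where recovery would show that the epitopes remain. Separately, label in buffer, wash and read in plasma, where retained signal would exclude quenching. If both match the buffer sample, and an assay finds negligible free transferrin, report hindered binding and keep the coating.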